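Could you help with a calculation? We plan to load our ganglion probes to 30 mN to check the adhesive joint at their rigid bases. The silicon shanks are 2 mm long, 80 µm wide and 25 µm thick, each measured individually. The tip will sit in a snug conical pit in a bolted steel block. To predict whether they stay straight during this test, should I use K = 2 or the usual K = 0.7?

Thickness error would be most people's concern, since the load depends on its cube, but your individual measurements cover that.

The choice turns on whether the loaded end can travel sideways. On a ganglion it probably can, through skating or rolling of the tissue, and the buckling load may fall to an eighth of the pinned value. That is why insertion there calls for K = 2.

Your fixture offers no such movement. The pit traps the tip while letting it pivot, and the block cannot shift. Use K = 0.7 for this test. It predicts buckling at about 89 mN, roughly three times your load, so go ahead and check the joints as planned.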